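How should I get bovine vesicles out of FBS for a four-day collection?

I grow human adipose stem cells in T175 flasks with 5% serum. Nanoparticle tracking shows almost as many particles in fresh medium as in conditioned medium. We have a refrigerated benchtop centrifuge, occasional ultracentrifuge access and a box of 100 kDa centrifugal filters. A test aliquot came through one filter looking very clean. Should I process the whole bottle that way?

I would use polyethylene glycol (PEG) precipitation. Your filter catches vesicles, but expect it also to take nearly nine tenths of the protein and about half the TGFβ activity. Cells fed the filtrate can look viable while growing poorly and yielding fewer vesicles. Going up to 10% serum is not a dependable rescue. PEG removes a similar share of particles and keeps about half the protein.

1. Make sterile 50% w/v PEG 6000.
2. Add it to serum to a final 10%. For a target percentage c, stock volume = serum volume × c/(50 − c), so 200 mL of serum takes 50 mL.
3. Leave the mixture overnight at 4°C.
4. Centrifuge for 30 minutes at 1,500 × g.
5. Save the supernatant, sterile-filter it, and add it to medium at 5%. That gives the equivalent of 4% original serum and up to 0.5% PEG.
6. For each lot, measure particles and protein before and after, correcting for dilution. Divide percent particles removed by percent protein lost. Expect around 2, versus around 1 for your filter. If too many particles remain, try 10–16% PEG and take the lowest that suffices, because extra PEG costs protein.
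7. Count cells across all four days against untreated serum at a matched concentration. This is the most important check, as a viability stain can miss stalled growth.
8. Process conditioned and cell-free medium identically. The ratio of their particle counts indicates purity, and the difference estimates yield, although counts include lipoproteins and aggregates.
9. Put the cell-free preparation and a PEG-only control in any functional assay.

The evidence for this recipe is narrow and covers only 5% supplementation. Whether residual PEG alters vesicle formation, cargo or uptake is untested. If that rules it out, dilute serum to 25% and ultracentrifuge at 120,000 × g for 18 hours. This can preserve growth but leaves more bovine background.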